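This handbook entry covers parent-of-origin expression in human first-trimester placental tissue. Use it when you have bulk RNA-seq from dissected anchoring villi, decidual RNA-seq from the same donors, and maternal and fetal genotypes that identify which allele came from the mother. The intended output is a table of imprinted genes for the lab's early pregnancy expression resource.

1. Score autosomal genes as maternal minus paternal read share. Include pregnancies with opposite allele inheritance to separate parental effects from sequence effects.
2. Calculate r as decidual divided by villous expression. Fit score ≈ c × r on biallelic genes and subtract c × r, which removes average maternal carryover.
3. Retain significant, replicated magnitudes of at least 0.4. Remove genes with r above 3 and blood-enriched newcomers. Require 0.7 at your highest c for new maternal calls, because carryover only pushes maternally.
4. Treat those calls as unresolved even if the genome now balances. Anchoring villi bring along the maternal cells they touch, whose distinctive transcripts are diluted in whole decidua. Low r therefore offers no assurance.
5. Compare with known imprints, since a maternal excess lacking nearby parent-specific methylation suggests carryover.
6. Map transcripts in situ. Maternal signal at the attachment site makes bulk ratios ambiguous, regardless of trophoblast signal.
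7. Enter a new maternal gene only after trophoblast of confirmed fetal genotype shows the bias, because that measurement excludes the mother's RNA.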